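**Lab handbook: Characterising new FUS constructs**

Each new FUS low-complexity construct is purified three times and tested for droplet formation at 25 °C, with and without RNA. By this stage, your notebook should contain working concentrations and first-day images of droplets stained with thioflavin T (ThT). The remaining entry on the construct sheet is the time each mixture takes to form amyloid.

1. **Use whole-well fluorescence for timing, and never require droplets to brighten.** Fresh droplets glow, probably through viscosity, and can look unchanged as the sample converts. This rests on limited visual evidence, so compare images with curves for your construct.

2. **Begin recording at mixing.** Use 20 µM ThT, 440 nm excitation, 485 nm emission and 15-minute intervals. A late start loses the baseline.

3. **Seal the plate, fix temperature and agitation, and set the gain using preformed fibrils.** Evaporation and shaking alter kinetics, while saturation creates a false plateau.

4. **Subtract a matched dye blank.** Include RNA where used, since it can enhance fluorescence. If possible, run a fibril-core deletion that still condenses, to reveal drift from droplets alone.

5. **Normalise only clear rises above that drift.** Use f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-condensate reading. Enter the time at f = 0.5 for all three purifications. It describes the signal's midpoint and does not measure the fraction converted.

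6. **Review each curve, because one number can hide its shape.** Assign separate half-times to two phases, keep reading if there is no plateau, and enter "no conversion detected" for flat traces.

7. **View fresh and aged samples by negative-stain electron microscopy.** Fluorescence alone does not identify fibrils. Score conversion when new, unbranched fibrils accompany a sustained increase. Detergent resistance is unnecessary because these fibrils can be fragile.

8. **Run seeded and dye-free controls.** A shorter half-time with seeds supports templated growth, and fibrils without ThT show that the dye is not required.

9. **Keep light micrographs.** They document condensation and morphology, which the plate reader cannot see.

10. **State the limits.** Bulk readings do not show where fibrils grow. Weakly staining fibrils need an electron microscopy time course, and proof of cross-β architecture needs diffraction or a solved structure.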